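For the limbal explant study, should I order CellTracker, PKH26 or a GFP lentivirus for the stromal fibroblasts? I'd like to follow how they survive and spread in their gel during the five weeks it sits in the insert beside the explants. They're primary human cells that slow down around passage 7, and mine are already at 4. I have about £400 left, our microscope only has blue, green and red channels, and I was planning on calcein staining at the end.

Order PKH26. It's red, so it works alongside calcein, costs no extra passages and usually lasts weeks in slowly dividing fibroblasts. A small kit should fit your budget. Standard CellTracker dyes suit experiments lasting days, while GFP clashes with calcein and selection would use up your remaining passages.

1. Wash the cells in serum-free medium and resuspend 2 million in 100 µL of Diluent C.
2. Mix rapidly with 100 µL of freshly prepared 4 µM dye in Diluent C, and leave for 2 to 5 minutes.
3. Stop with an equal volume of serum for a minute, then wash three times in complete medium, changing tubes.
4. Check viability and brightness before casting, then image weekly at fixed settings.
5. Finish with 2 µM calcein AM and Hoechst for 30 to 45 minutes. Skip ethidium and propidium iodide, which overlap with PKH26.

The dye becomes punctate and lingers in debris, so use calcein to judge survival and cell shape. Cast spare gels for earlier calcein time points, plus an unlabelled control.

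Over five weeks, fibroblasts can reach the neighbouring insert and pass for explant outgrowth. This may not happen in your setup, so check the well floor and explants weekly too. Dye can transfer or fade, so confirm the outgrowth's origin by donor sex or genotype before assuming there was no contact.

If the cells divide enough to lose the label, those spare gels are your fallback. For definitive tracing later, use an mCherry lentivirus on an earlier passage.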